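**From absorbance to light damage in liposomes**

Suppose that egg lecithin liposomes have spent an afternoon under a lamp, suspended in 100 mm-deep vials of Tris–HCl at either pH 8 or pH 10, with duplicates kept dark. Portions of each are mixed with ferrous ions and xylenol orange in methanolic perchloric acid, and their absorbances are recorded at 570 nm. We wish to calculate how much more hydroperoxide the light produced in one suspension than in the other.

Calibrate in each suspension's own buffer, at its own pH. Hydroperoxide oxidizes iron(II), and the resulting iron(III) colors the dye, so in the linear range A = b + kc. Subtracting the dark control removes the background b, leaving ΔA = kΔc. Hence ΔA₁₀/ΔA₈ = (k₁₀/k₈)(Δc₁₀/Δc₈).

A common curve assumes that k₁₀/k₈ equals one. Excess acid does not ensure this, and in 100 mM Tris the ratio can be about two, making equal damage appear doubled. That value is tentative for lipids, so obtain each k from matched standards and compare Δc = ΔA/k.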